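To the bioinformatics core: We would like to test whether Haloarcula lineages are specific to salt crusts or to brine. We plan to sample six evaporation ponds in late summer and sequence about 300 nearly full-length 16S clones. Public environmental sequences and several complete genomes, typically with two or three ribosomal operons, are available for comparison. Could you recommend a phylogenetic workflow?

Thank you for mentioning the operons. Cloning separates a gene from its sister copies, so nothing shows which sequences shared a cell. If those sisters are very different, they get mistaken for independent lineages.

Some Haloarcula genomes do hold 16S genes differing by around five percent. One population could thus yield two clades, and unequal recovery from crust and brine could suggest a habitat preference. The same hazard affects host comparisons in Endozoicomonas, where roughly a third of sequences can belong to minority types, though we would not assume that fraction for you.

We would first build a tree of every copy from the complete genomes. If copies from one genome part company, we would identify recurring positions that distinguish them and use those to label both your clones and the public records. After removing uncertain assignments and counting losses per habitat, we would realign and analyze one type at a time.

Sorting does not guarantee resolution, as Endozoicomonas trees can still conflict at about two-thirds of splits. We would therefore run Bayesian, parsimony and likelihood analyses, and call a clade habitat-specific only if it appears in all three, ideally from several ponds.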